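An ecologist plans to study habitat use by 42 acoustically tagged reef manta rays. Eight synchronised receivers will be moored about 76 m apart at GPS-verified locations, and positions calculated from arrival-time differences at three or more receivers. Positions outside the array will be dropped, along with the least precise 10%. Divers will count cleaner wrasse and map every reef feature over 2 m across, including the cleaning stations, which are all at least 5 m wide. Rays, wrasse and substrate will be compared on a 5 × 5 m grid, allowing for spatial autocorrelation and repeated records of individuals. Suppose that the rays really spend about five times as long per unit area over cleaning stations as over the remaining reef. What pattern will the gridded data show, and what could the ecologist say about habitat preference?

The obvious expectation is that positions will cluster in the cells containing cleaning stations, giving much more ray time per unit area there than over the remaining reef. Ray use should also rise with cleaner wrasse counts, provided the wrasse are concentrated at the stations.

Positioning error could undo this if it scattered rays so far that station visits became indistinguishable from use of the surrounding reef. That would take typical errors several times the width of a station, or a large systematic offset between the positions and the divers' map. Here the receivers are synchronised, closely spaced and at verified locations, and the poorly constrained positions outside the array are dropped along with the least precise tenth. Errors of roughly a few metres are a reasonable expectation, against stations at least 5 m wide.

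Errors of that size move some positions into neighbouring cells, which softens a peak but leaves it in the same place. As a rough illustration, with a scatter of 2 m along each axis, about half the positions from a 5 m square station would still fall inside it, and a fivefold contrast would appear about threefold. Larger stations would lose less. Cells that straddle station edges add some dilution, but the contrast should remain clear.

The obvious reading therefore holds. The grid should show distinct hotspots on the cleaning stations, with some spillover into adjacent cells and a measured contrast probably below fivefold. Because the analysis allows for spatial autocorrelation and repeated records of the 42 individuals, the ecologist could conclude that, within the array, the rays use cleaning stations far more than their area would predict. That is habitat preference in the usual sense of use relative to availability, and it is consistent with the rays visiting to be cleaned.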